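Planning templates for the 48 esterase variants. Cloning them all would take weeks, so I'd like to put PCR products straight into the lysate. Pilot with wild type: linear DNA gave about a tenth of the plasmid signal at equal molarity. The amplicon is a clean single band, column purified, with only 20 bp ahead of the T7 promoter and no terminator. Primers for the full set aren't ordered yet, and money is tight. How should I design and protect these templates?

I'd use longer flanks, a terminator and a RecBCD inhibitor. Assuming this is E. coli lysate, that nuclease is your likeliest problem, since it reaches a promoter 20 bp from the end almost immediately.

1. Design one universal primer pair giving 250 to 500 bp upstream of the promoter and a similar buffer beyond a T7 terminator, whose hairpin also stabilises the mRNA.
2. Amplify both flanks once from your wild-type plasmid and join them to each variant by overlap PCR, using 20 to 25 bp overlaps and a proofreading polymerase. Remove parental plasmid with DpnI or gel purification so wild type can't contaminate your screen.
3. Add annealed oligos carrying six Chi sites to the lysate, at 2 to 5 µM, before the template. They are a cheap decoy. GamS at about 3.5 µM is a good alternative, especially if you can purify it yourself.
4. Before ordering the full set, compare old and new wild-type templates at 5, 10 and 20 nM, with and without inhibitor, against plasmid. Half the plasmid signal is usually plenty.

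If yields stay low, borrow a RecBCD-deficient strain for extract. Phosphorothioate ends help less reliably, so I'd spend on those last.

For the screen, equalise DNA concentrations and include a no-template blank, because lysate has its own esterase activity. Then clone and sequence only the hits.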